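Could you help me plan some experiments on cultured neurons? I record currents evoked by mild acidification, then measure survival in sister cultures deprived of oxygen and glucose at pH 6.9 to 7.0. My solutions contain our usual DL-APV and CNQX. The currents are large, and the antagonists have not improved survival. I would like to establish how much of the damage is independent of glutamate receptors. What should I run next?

Change your APV first. Its L-isomer directly potentiates acid-sensing ion channel 1a (ASIC1a) near pH 7.0, as do glutamate, aspartate, NMDA and AMPA. The racemate may therefore be enlarging your currents, and you cannot assume a low dose is inert.

1. For receptor blockade, use 50 µM pure D-AP5 and 10 µM NBQX throughout, adding 10 µM LY341495 if metabotropic receptors matter. Avoid substituting CGS19755, which also blocks glutamate's potentiation of ASIC1a.

2. Match solutions within 0.02 pH units after adding drugs. An error of 0.1 can imitate the entire effect.

3. If you want to keep CNQX, test it with steps from pH 7.4 to 7.0, over a minute apart, with and without glutamate. Ideally, use ASIC1a-expressing cells lacking glutamate receptors. Testing at pH 6.0 would miss potentiation because the peak is saturated.

4. Confirm that your current disappears with ASIC blockade or knockout.

5. Run four injury groups: vehicle, D-AP5, ASIC1a inhibition, and D-AP5 plus ASIC1a inhibition. Use 100 ng/mL psalmotoxin-1 or knockout neurons. This comparison matters most for your question, because protection by D-AP5 that appears only during ASIC inhibition suggests a masked NMDA receptor contribution.

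6. Measure glutamate in the medium. Even the three-blocker mixture in step 1 can raise it severalfold during deprivation and worsen ASIC-dependent death, so changing isomer may not be enough.

7. Repeat with D-AP5 and L-AP5 separately before judging receptor involvement. Until then, report only that your original mixture failed to protect.

The evidence for this interaction is still narrow, and L-AP5 has not been directly shown to cancel neuroprotection. The separate isomers will let you check that in your own cultures.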